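One patch of HIV integrase binds both viral RNA and the host protein INI1. Mutations made to remove RNA binding remove both contacts, so the resulting defects cannot be assigned to RNA alone, even when the protein folds normally.

In the kinase BRAF, a mutation chosen to separate paired molecules also loosens the binding of some drugs, probably through a change in shape. A weakened drug response then makes pairing seem more necessary than it may be. Each tool is less selective than its label.

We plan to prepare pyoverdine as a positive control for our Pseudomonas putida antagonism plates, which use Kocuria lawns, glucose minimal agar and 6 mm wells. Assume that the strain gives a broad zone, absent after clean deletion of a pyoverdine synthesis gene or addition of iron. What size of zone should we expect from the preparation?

Any forecast would rest on a supposedly selective loss, which can conceal others. Like INI1 binding or drug binding, a separate antimicrobial may disappear unnoticed, possibly because it uses pyoverdine's machinery. Expecting a broad zone could therefore greatly overrate pyoverdine. Siderophores often do inhibit, and the contrary evidence is one strain, so either outcome is possible.

Deletion and iron suppression tell us only that the pathway is necessary. Before adopting the control, do the following.

1. Confirm the preparation's purity by HPLC.
2. Test doses around the strain's own output on the usual plates, including solvent and iron-saturated controls.
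3. Check whether other media or inactive mutants yield pyoverdine without antagonism.
4. If they do, or realistic doses give weak zones, record the inhibitor as unidentified and fractionate the active culture.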